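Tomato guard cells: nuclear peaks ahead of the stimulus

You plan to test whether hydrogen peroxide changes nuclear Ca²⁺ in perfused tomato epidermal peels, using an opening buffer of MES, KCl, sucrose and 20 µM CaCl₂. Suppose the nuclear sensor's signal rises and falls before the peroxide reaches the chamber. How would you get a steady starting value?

Suspect the buffer's calcium first. In perfused Arabidopsis peels, untreated guard cell nuclei show fluctuations that depend on just 20 µM CaCl₂, making it a possible source in tomato. Averaging them away would leave later peaks ambiguous.

Image matched, untreated peels for 45 min with and without CaCl₂, then check sensor function with 100 mM CaCl₂. Activity in both groups points elsewhere, but the working expectation is that omission calms the trace. With that result, keep complete buffer for opening the stomata and record baselines without added CaCl₂ before applying peroxide.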